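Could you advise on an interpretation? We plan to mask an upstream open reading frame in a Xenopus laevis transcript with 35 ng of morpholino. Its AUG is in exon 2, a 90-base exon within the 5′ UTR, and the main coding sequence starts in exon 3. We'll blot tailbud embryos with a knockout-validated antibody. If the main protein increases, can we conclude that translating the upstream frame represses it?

Antibody specificity would be most people's question, and your knockout validation answers it. Mine concerns covering one signal inside a segment that the cell has yet to splice into place. The cover may also hide whatever marks that segment for inclusion, which is probably why whole segments can go missing.

If exon 2 dropped out, you would lose all 90 bases, including any inhibitory structure or protein-binding site. Protein could rise, and you would give the upstream frame credit that it hadn't earned.

So the blot alone won't support that claim. A morpholino wholly within an internal exon can cause skipping, even in the UTR or over an AUG. Do RT-PCR on 35 ng tailbuds and control-injected siblings, priming in exons 1 and 3, and sequence any product that is 90 bases short. Check for longer products as well, with DNase and no-reverse-transcriptase controls. If you redesign across a junction, repeat the assay, because a match of only about 12 bases there may cause intron retention.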